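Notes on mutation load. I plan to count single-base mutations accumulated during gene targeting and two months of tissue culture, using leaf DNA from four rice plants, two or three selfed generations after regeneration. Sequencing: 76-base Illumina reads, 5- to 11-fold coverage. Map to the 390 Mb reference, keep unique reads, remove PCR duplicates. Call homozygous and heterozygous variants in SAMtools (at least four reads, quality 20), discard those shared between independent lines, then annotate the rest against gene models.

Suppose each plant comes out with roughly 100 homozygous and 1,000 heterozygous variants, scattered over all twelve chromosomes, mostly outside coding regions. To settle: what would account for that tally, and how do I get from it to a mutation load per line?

I'll start with what inheritance allows. A mutation arising in culture is normally heterozygous in the regenerated plant. After two selfings, it has a 3/8 chance of being homozygous and a 1/4 chance of remaining heterozygous. After three, those chances are 7/16 and 1/8. So 100 homozygous mutations should come with about 30 to 70 heterozygous ones. I have 1,000, and fresh mutations during selfing would add only a handful per generation.

Could errors supply the rest? I would need only two or three false calls per million bases. At 5- to 11-fold coverage, a couple of miscalled or misplaced reads can look like a heterozygote, and 76-base reads are easily misplaced among rice repeats, even when nominally unique. Discarding shared calls helps only partly, because a recurrent artefact can pass the threshold in one plant and miss it in the others. A scattered, mostly noncoding distribution fits errors as well as it fits mutations.

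I also wonder about the homozygous calls. They are much harder to produce by random error, but differences between my starting stock and the reference could look private wherever the other plants lack coverage. I would require good reference-allele coverage in the other lines, and ideally sequence the parent.

My reading is that roughly 95% of the heterozygous calls are artefacts, so I would not report 1,100 mutations per line. I would build the estimate on the homozygous calls, checking a sample of each class by Sanger sequencing. If the 100 hold up, each sequenced plant carries roughly 130 to 170 mutations. Dividing 100 by 3/8 or 7/16 gives roughly 270 or 230 in the original regenerant, for two or three selfings respectively. I would then divide by each plant's callable fraction of the genome, which matters considerably at fivefold coverage.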